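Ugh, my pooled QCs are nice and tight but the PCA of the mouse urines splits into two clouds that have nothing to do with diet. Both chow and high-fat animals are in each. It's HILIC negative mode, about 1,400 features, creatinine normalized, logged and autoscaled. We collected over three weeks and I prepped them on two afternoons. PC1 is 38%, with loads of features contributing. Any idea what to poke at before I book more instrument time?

I'd bet on the two prep afternoons. Pooled QCs made once only show that the instrument was stable. Color the PC1 scores by prep day, collection date, injection order, sex, cage and creatinine, then follow whichever matches.

1. If it's prep day, suspect a different solvent ratio, thaw time or reconstitution, all of which matter in HILIC. Compare blanks, internal standards and retention times, and reintegrate if peaks shifted. Provided both diets appear on both days, include day in the model and use limma's removeBatchEffect for plots only.
2. If PC1 follows creatinine and the loadings mostly share one sign, suspect the denominator, especially with two assay plates or a weak negative mode creatinine peak. Rerun the PCA with probabilistic quotient normalization of the unnormalized data. If the split vanishes, keep that version.
3. If it's collection date, look at time of day, delay before freezing and food or fecal contamination. High benzoate with low hippurate suggests bacterial growth. Adjust for date and exclude clearly spoiled samples.
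4. If you used both sexes and they match the clouds, the split is real biology, so model sex and its interaction with diet.

Don't book a full rerun yet. If nothing matches, prepare six samples from each cloud together and inject them in random order. A split that disappears came from prep or acquisition, while one that persists is in the urine.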